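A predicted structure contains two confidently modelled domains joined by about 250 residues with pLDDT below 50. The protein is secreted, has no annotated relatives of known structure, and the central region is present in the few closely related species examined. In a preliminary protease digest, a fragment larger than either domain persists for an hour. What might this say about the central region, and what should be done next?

The central region may be folded, or packed against one of the domains, despite its low score. With few homologues, AlphaFold often fails on real domains, and 250 exposed, disordered residues would normally be cut within minutes. Conservation among close relatives adds only weak support.

Alternatively, glycans may shield a flexible linker, especially if it is rich in serine, threonine and proline and came from eukaryotic cells. Glycosylation could also make a single domain look larger on a gel. Otherwise, the region may lack sites for that protease, or be protected by aggregation.

Identify the fragment first, using peptide mass spectrometry on the band plus N-terminal sequencing. Substantial coverage of the middle would confirm that it survives. Alongside this, repeat the digest on a spun sample with trypsin and chymotrypsin separately at 1:100 and 1:1,000 by mass, sampling from 5 to 120 minutes. Stop with PMSF and hot sample buffer, and run reducing and nonreducing lanes, since disulfides can hold cut pieces together. Similar boundaries with both enzymes favour a folded unit.

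If the middle consists of low-complexity repeats, also check its per-residue alignment depth, since ColabFold's default MMseqs2 search can miss similar sequences there. If it is shallow, predict again with a Jackhmmer alignment. Any new fold is only a hypothesis, to be checked against the digest boundaries.

Then express the mapped fragment and the middle alone, preferably by secretion. A single size-exclusion peak and cooperative melting by circular dichroism would justify crystallisation trials. If the middle is unstable alone, hydrogen-deuterium exchange on the intact protein can locate the ordered parts. Keep the region in your constructs meanwhile.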